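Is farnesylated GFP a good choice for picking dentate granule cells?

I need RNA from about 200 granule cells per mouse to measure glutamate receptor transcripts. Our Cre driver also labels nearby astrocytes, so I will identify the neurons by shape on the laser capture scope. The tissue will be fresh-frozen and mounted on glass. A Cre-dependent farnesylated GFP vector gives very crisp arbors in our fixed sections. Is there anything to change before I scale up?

Yes, change the construct. Despite its lipid anchor, farnesylated GFP becomes undetectable once unfixed sections are dried and dehydrated, as does cytosolic GFP. Crisp fixed images do not predict survival.

Order an ordinary Cre-dependent eNpHR3.0-YFP or ChR2-YFP vector. These optogenetic tools tie the fluorophore to a multipass transmembrane protein, which preserves the outline of soma and dendrites. Read the map, because a 2A or IRES between them leaves YFP soluble.

Titrate to approximately 10% labeling, then pilot the entire unfixed procedure. Let 10–12 µm sections dry for five minutes, dip for half a minute each in 75%, 95% and 100% ethanol, and clear for a minute in xylene. Find dendrites at 40×, capture straight away, and lyse within an hour or so.

Collect dark neighbors separately too. Around tenfold more reporter mRNA in the labeled pool is a realistic goal, given that somata overlap.

Anyone who needs just cell bodies and already has soluble tdTomato or EGFP should first try fresh embedding, with sections kept frozen until rapid dehydration. Whether that preserves dendrites is unknown.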